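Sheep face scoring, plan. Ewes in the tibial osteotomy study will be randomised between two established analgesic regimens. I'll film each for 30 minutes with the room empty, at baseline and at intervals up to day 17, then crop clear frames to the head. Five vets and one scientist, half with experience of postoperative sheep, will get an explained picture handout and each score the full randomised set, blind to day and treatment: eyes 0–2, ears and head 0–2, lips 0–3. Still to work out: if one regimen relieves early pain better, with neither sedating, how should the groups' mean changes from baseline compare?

The three items sum to a scale of 0 to 7, and pain should raise the total through orbital tightening, altered ear and head carriage, and lip changes. The first question is whether that range could run out. As a rough illustration, comfortable ewes might score 0 to 1 and treated ewes soon after osteotomy 2 to 4. Hiding a real difference would require both groups to sit near the maximum or both to remain at baseline. Established analgesia makes the former unlikely, while bone surgery usually leaves enough pain to make the latter unlikely too. Sheep do mask pain around people, but filming in an empty room largely removes that pressure.

Timing is the next consideration. Surgical pain is generally greatest over the first few days and subsides over one to two weeks, so early recordings carry most of the contrast. Residual anaesthetic could droop eyelids and ears, but this lasts hours against days of pain and should affect both randomised groups similarly. Neither regimen sedates, so there is no evident reason for the better one to produce a falsely painful face.

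A still frame can also catch a blink, chew or ear flick. These last about a second or less within 1,800 seconds of film, whereas a pain expression persists or recurs. They would have to be selected preferentially in one group to reverse the comparison, which is unlikely with a consistent rule for choosing clear frames. Differences in scorer strictness largely cancel because everyone scores every image, including baselines.

The group with better early relief should therefore show the smaller mean increase from baseline at the early postoperative time points. Both groups will probably rise initially, then converge towards baseline by day 17. The size of the gap depends on how much the regimens differ, and averaging across all days would dilute it.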